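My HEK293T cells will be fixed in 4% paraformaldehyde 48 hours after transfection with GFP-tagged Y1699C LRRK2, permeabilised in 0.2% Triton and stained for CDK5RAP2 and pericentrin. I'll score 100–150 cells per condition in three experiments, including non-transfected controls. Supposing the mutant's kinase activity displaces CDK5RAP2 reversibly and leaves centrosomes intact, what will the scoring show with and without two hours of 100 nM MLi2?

Without MLi2, a larger fraction of GFP-positive cells should show weak or absent centrosomal CDK5RAP2 than non-transfected controls. With MLi2, that fraction should fall to or near the control level. Pericentrin foci should remain in both conditions, and non-transfected cells should change little with the drug.

Y1699C increases LRRK2 kinase output in cells, and 100 nM MLi2 is well above the concentration needed to inhibit it. The main question is whether two hours allows recovery after two days of expression. It should, because LRRK2's Rab substrates lose their phosphate within minutes to tens of minutes of inhibition. On your assumption, the centrosome is intact and the displacement reversible, so existing CDK5RAP2 only has to rebind, with no structure to rebuild.

Pericentrin lets you locate each centrosome independently, so a pericentrin focus lacking CDK5RAP2 can be scored as displacement. Counting 100–150 cells per condition should resolve a substantial shift, with the three experiments serving as your replicates.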